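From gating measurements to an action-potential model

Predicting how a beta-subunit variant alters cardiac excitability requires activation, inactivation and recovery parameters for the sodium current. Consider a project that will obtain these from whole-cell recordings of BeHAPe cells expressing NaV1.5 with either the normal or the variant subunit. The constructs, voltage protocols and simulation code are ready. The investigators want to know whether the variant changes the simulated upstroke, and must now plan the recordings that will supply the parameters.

The customary preparation, trituration in fresh medium, makes BeHAPe cells bleb and can prevent gigaohm seals. The model is then left with few usable recordings, and fitting cannot make up for them. Expressing a beta subunit does not remove the problem.

Planning therefore begins over a week earlier, with conditioned medium. Cells are grown to confluence in IMDM with 10% serum and cultured for a further week, and their medium is filtered at 0.22 µm and held at 4°C. A day after transfection, the experimental cells are released with Versene, washed and resuspended in this medium, and immediately passed through 10 µm nylon mesh. Pipetting is kept minimal. After 12–16 hours at low density in conditioned medium, dishes are used singly, with all voltage protocols completed within about 30 minutes in bath solution.

Smooth cells of similar fluorescence supply the gating parameters. That selection means current density should not enter the model as a trafficking effect. Since the handling advice has only qualitative support, a pilot should determine how many recording days are needed.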